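A cell that gains buoyant mass faster on entering mitosis seems to be building material faster. Yet the excess can come from swelling, possibly because ions enter with the water. The instrument registers that gain together with true biosynthesis, and cannot say which is which.

Likewise, heating polyamine-coated carbon nanotubes in oxygen seems to reveal the coating's weight. But the tubes probably burn too, although bare ones withstand the same temperature, so even a blank leaves the coating overestimated. In both cases, the condition under study brings a second contribution into the total.

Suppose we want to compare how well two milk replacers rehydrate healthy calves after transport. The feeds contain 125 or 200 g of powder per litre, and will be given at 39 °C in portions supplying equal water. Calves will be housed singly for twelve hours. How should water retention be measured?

Subtracting urine from intake is tempting, but the remainder includes faecal water, just as the apparent coating probably includes tube. The weaker feed is no adequate blank, since concentration itself may increase that loss and make the stronger feed look better.

In people after hard exercise, concentrated milk drinks can be malabsorbed without any known lactose intolerance, and extra stool can cancel or reverse a urine saving. In calves this is a suspicion to test, and it needs no inhibitor or chemical marker, because the loss can be collected. Bag and weigh faeces separately from urine for each feed, and dry samples. If the stronger feed hypothetically saves 150 ml of urine but adds 250 g of faeces at 80% water, it finishes 50 ml behind. Rank the feeds only after making this deduction and allowing for evaporation.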